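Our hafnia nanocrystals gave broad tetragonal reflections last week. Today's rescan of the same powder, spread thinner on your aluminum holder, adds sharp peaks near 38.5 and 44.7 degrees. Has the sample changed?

Almost certainly not. With copper radiation, 38.5 and 44.7 degrees match the aluminum (111) and (200) reflections, so the beam is reaching the holder through the thinner layer. Their sharpness also fits bulk metal.

Overlay the two scans, and if the broad hafnia reflections have the same positions and widths, carry on using the powder. Conversion to monoclinic hafnia would show up near 28.3 and 31.7 degrees, on either side of the main tetragonal peak.

You can confirm with a quick scan of the empty holder, which should also give peaks near 65.1 and 78.2 degrees. For a clean pattern, use a zero-background silicon plate or a thicker layer level with the rim. Otherwise, just label the aluminum peaks and exclude them from any fitting.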